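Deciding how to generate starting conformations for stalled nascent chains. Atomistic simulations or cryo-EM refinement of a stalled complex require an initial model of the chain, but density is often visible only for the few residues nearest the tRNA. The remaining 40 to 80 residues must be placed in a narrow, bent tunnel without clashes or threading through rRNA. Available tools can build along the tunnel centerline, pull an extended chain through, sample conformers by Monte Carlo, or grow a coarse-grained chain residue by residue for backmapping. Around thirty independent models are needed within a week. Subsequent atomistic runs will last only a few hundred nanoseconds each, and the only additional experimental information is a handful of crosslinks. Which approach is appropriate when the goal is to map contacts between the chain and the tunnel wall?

Grow a coarse-grained chain and backmap it. A few hundred nanoseconds won't erase the starting register or compaction, so the contact map will largely reflect the initial ensemble. Independent growth runs give diverse, properly threaded chains within a week.

1. Grow 100 or more chains in a rigid tunnel, then equilibrate at full length with the resolved residues restrained to their coordinates. Adding residues faster than the chain diffuses outward may leave it artificially compact, so grow a subset ten times more slowly, and slow the rest down if they hold more residues in the tunnel after equilibration.
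2. Cluster them and choose thirty from separate runs, roughly in proportion to cluster populations.
3. Use crosslinks as loose ensemble checks, since each may capture a transient contact that only some models should satisfy.
4. Backmap, minimize and release restraints over several nanoseconds. Check chirality, cis peptides, ring piercing and threading through rRNA, which minimization won't repair.
5. Calculate contact frequencies with uncertainties across models, treating contacts seen in only one run as tentative.

Take one model through the whole pipeline on the first day, because backmapping is the likeliest holdup.

Monte Carlo sampling is an equally defensible choice if it is already set up and samples the confined chain well, and it is the best fallback if backmapping fails. Centerline building suits chains with mostly continuous density. Pulling gives a quick single model, but biases contacts toward stretched conformations.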